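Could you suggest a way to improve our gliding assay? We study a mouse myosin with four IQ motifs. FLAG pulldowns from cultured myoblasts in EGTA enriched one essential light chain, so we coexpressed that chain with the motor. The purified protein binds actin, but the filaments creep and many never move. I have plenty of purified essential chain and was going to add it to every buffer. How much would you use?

Hold off on that, and try calmodulin first. Your washes selected the most persistent binder, which need not belong on all four motifs. Calmodulin can be undetectable in an EGTA pulldown yet occupy most of a functional neck in EGTA.

Using your current motor in EGTA, set up three titrations: calmodulin at roughly 0–10 µM, essential chain alone, and the two combined. Fit rising curves to v = v0 + (vmax − v0)C/(EC50 + C). Here C is added chain, v0 is speed without additions, vmax is the plateau, and EC50 gives half the increase.

Recovery with calmodulin points to vacancies. If the mixture is slower than calmodulin alone, the essential chain is probably invading calmodulin's sites. Then add none to your buffers, and use calmodulin well above its EC50.

Meanwhile, compare FLAG pulldowns in 1 mM calcium and 1 mM EGTA against an IQ-free construct. A calcium-only hit counts, although your gliding buffer should stay calcium-free. For the next batch, coexpress both chains and include free calmodulin throughout purification.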